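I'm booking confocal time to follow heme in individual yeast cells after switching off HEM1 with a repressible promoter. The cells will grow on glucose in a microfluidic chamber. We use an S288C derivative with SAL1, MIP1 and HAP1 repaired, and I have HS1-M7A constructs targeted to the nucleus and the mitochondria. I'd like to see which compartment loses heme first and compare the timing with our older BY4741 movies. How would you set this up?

Each pixel's eGFP/mKATE2 ratio reflects how much sensor has bound heme, so it stops changing once the sensor empties. Repairing HAP1 lowers occupancy in both your compartments. M7A may therefore start near its floor, and a flat trace would look like a compartment retaining heme. Its familiar mid-range baseline depends on the defective allele in strains like BY4741.

1. Verify the repair, and make high-affinity HS1 versions of both constructs.

2. Calibrate each sensor and compartment on the confocal, taking R_empty from heme-depleted cells and R_full from permeabilized, hemin-saturated cells. Occupancy is (R − R_empty)/(R_full − R_empty).

3. Image both sensors before repression. For each compartment, keep the one whose room to fall most clearly exceeds replicate noise. HS1 is the likely choice, but its roughly 70% baseline is a tentative cytosolic figure from W303, so check for saturation in your organelles.

4. Plot occupancy over time, noting that sensors with different affinities respond at different stages of depletion.

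5. Compare timing only between matching HAP1 genotypes, since Hap1 also affects heme delivery. Your BY4741 movies cannot serve as controls.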